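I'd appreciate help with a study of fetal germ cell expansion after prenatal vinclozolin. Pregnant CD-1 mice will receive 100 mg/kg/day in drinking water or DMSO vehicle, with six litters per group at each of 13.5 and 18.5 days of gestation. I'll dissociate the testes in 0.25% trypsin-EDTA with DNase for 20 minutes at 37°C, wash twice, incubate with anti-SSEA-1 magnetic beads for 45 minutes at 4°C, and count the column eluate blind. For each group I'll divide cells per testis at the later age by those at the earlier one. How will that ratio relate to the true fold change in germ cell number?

Let's write the count at each age as the true germ cell number multiplied by the fraction recovered. Our ratio is then the true fold change multiplied by recovery at 18.5 days over recovery at 13.5 days. It works only if those recoveries match.

We will lose cells during digestion, washing and sorting, and older testes have more matrix. That could shift recovery modestly, perhaps by tens of percent, but identical handling should make these losses similar between treatment groups at a given age.

The larger difference is what the beads bind. SSEA-1 marks primordial germ cells and is still useful at 13.5 days, but male germ cells lose it over the next couple of days as they become arrested prospermatogonia. By 18.5 days, most are negative and will pass through the column. The eluate will contain a few residual positive cells plus nonspecifically retained somatic cells and clumps, which blind counting cannot correct. If the population truly tripled but relative recovery fell to 5%, for illustration, we would report 0.15.

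Could we rescue this by comparing vinclozolin with vehicle? We cannot assume that the error cancels, because the late counts may be mostly background, and any treatment-induced delay in differentiation could preserve SSEA-1 and look like extra expansion.

So we should expect the ratio to greatly underestimate the true fold change in both groups, probably falling below one even though germ cell numbers have risen. We should instead count with a marker present at both ages, such as DDX4 or TRA98, preferably by stereology or whole-mount imaging of fixed testes, which also avoids dissociation losses. Staining the eluate and flow-through from one 18.5-day litter for DDX4 would show how many germ cells the beads miss.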